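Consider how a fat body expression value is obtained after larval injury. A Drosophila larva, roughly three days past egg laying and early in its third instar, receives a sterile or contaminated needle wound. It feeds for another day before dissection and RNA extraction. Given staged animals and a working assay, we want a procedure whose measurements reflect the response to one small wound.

Most people would first puncture in PBS. But the body is pressurized, and in buffer the opening regularly releases gut and fat body. Each measurement requires a survivor with undamaged organs, so retaining them comes first. Puncturing under mineral oil does this, although the evidence is qualitative and the mechanism untested.

It follows that any bacteria must be applied beforehand, by a brief dip. Then submerge the larva in 50 µL of oil on about eight parafilm sheets, and pierce abdominal segment 7 or 8 laterally with a roughly 1 µm tungsten tip.

Sealing takes time, and cold probably restrains contractions, so hold all groups in oil on ice for ten minutes before feeding. Discard larvae with protruding tissue, and establish yield by piloting extrusion and next-day survival.

A valid wounded sample also needs proof of puncture, so require a melanized clot. Finally, injury itself changes expression. Include unwounded and sterile controls at each harvest, and verify infection through host-normalized bacterial 16S rRNA against uninfected larvae.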